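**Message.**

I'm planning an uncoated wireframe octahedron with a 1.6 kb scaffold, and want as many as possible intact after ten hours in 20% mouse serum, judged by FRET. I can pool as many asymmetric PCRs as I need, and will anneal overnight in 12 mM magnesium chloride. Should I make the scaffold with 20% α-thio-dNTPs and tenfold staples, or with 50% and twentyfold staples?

**Reply.** Most people would worry about lower PCR yield, but pooling takes care of that.

I'm more concerned that your second option pushes one step hard when success is judged several steps later. A stronger treatment often brings damage that eventually outweighs its benefit. Soil bacteria given heavy ultraviolet doses can show fewer induced mutants than lightly dosed ones, probably because too many cells die.

Your dose is the thio share, and your casualties would be particles that never assemble properly. The 50% batch would degrade readily, and you might decide that phosphorothioates offer no protection.

Take the 20% route. Survival peaks at roughly 15–20%, where about half the particles last ten hours, against a quarter without modification. Folding is already impaired at 35% and poor at 50%, perhaps because pairing weakens, although the polymerase still works. Doubling the staples brings no visible improvement at 35%, so don't count on it at 50%. Mix 40 µM α-thio-dNTP with 160 µM normal dNTP for each base, inspect the particles by microscopy beside unmodified ones, and lower the share if unfolded scaffold is more common.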